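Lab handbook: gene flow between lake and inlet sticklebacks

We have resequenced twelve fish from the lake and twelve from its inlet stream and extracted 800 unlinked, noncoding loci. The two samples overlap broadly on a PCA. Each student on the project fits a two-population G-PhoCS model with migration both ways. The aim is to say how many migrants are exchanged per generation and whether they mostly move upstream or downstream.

The usual approach is to read both rates from one posterior, but above roughly one effective migrant per generation, another seed can change their sizes and reverse their order. Nearly panmictic populations probably retain too little information about direction.

1. Launch at least three differently seeded chains, because one can mix well around just one of several explanations.
2. Calculate Nm(A to B) = M(A to B) × θ(B)/4 for each chain. Multiplying the scaled migration rate by the recipient's scaled size cancels the mutation rate.
3. Distrust both directions if either exceeds about 1, because the smaller estimate is also unstable.
4. List every chain, since pooling hides disagreement.
5. Before claiming direction, simulate one-way and symmetric migration at Nm = 0.01, 0.1, 1, 2 and 10, matching our population sizes, split time and sampling. Fit replicates with our settings to expose missed or false asymmetry. This also tests the threshold, which rests on limited evidence.
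6. Check FST, since a near-zero value corroborates extensive exchange.

Above the threshold, report "high gene flow, precise magnitude and direction unresolved" unless both chains and simulations support more.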